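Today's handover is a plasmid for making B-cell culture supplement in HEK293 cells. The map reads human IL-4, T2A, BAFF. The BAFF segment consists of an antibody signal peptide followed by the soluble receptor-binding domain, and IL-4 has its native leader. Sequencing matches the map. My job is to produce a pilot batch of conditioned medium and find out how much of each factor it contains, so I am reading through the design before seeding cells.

Should BAFF move to the front? That would be my default for the full-length protein, because a type II membrane protein placed after a secreted partner and 2A can lose surface display without any warning from the cytokine assay.

This BAFF, though, has no cytosolic tail or signal anchor. It has its own signal peptide, so both products are ordinary secreted proteins and there is no type II insertion to fail. I will keep the order, transfect, collect medium at about 48 hours and run an ELISA for each factor.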